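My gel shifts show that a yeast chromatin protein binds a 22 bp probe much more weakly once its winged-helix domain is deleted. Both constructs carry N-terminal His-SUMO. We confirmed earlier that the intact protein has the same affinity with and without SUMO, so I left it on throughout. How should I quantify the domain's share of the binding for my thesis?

A shifted band reflects all the surfaces through which a protein grips DNA. When a strong surface is present, a tag can cover a weaker one at little cost. Delete the strong one and that obstruction suddenly matters. Your control on the intact protein therefore cannot clear the truncation.

Cut SUMO off both proteins with Ulp1, and purify away the tag, protease and uncleaved material. Run replicate titrations of all four preparations against roughly 1 nM probes of 20, 40 and 60 bp, keeping buffer and GC content constant. Your 22 bp probe may be too short to accommodate every contact.

For each pair and length, divide the deletion's KD by the intact protein's KD. If the tagged and cleaved ratios differ beyond error, SUMO is distorting the comparison. How commonly tags do this is unknown.

Report the cleaved ratios by length, and check whether the deletion changes oligomerization. Weaker binding means that the domain contributes. Reserve "required" for binding that vanishes under every arrangement.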